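When a deletion destroys an activity, which missing piece was responsible? Cutting a flexible loop from a DNA-copying enzyme at published boundaries can also remove a hinge residue that touches the DNA. The enzyme falters and the loop looks vital, yet restoring that one residue restores activity. Any borrowed deletion may remove more than its name implies.

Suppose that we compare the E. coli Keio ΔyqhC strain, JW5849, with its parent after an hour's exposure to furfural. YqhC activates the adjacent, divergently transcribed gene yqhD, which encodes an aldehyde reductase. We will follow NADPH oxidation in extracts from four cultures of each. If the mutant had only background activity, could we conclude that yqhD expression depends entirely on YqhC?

This inference also rests on endpoints that someone else chose. Whatever else lies between them disappears too, and its contribution is credited to the named part.

| Role | Copying enzyme | Bacterium |
|---|---|---|
| Intended loss | Loop | yqhC |
| Extra loss | Hinge residue | Start of yqhD |
| Tempting claim | Activity needs the loop | Expression needs YqhC |

The analogy only tells you to inspect the edges. That JW5849 lacks the start of yqhD is a known fact about this strain. Its activity would be low even if YqhC contributed nothing, so the result could not show dependence.

To get an interpretable answer:

- Locate the construction primers' homology arms in the parent genome. Everything between them is replaced.
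- Check that interval on both strands for genes, promoters and binding sites.
- Rebuild the deletion inside yqhC, sparing the intergenic region, and sequence its junctions.
- Assay the new strain beside the parent and a yqhD knockout.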